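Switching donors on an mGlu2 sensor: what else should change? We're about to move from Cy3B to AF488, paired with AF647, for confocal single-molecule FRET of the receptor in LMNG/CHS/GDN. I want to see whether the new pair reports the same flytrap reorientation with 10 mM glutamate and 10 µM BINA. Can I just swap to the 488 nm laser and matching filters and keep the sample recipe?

The usual approach is to keep all ligand concentrations, on the grounds that unlabeled compounds add no signal. That fails here, because adding BINA raises the fluorescent background once you excite at 488 nm. This is known from running such samples, and the size of the rise isn't quantified by that experience.

Use 1 µM with AF488. At 10 µM you have at least a hundred thousand BINA molecules per receptor, so even faint emission from the stock competes with your bursts. The glow falls roughly in step with the amount added, while occupancy falls far less. With 1 µM and saturating glutamate, you get usable histograms and still see full flytrap reorientation.

Leave your Cy3B experiments at 10 µM with 535 nm excitation, and give both doses in any figure comparing the sensors. For the new pair, put 30 to 100 pM receptor in BSA-passivated wells, start at 25 µW of 488 nm and 12 µW of 635 nm light, and add 10 mM glutamate with 1 µM BINA.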